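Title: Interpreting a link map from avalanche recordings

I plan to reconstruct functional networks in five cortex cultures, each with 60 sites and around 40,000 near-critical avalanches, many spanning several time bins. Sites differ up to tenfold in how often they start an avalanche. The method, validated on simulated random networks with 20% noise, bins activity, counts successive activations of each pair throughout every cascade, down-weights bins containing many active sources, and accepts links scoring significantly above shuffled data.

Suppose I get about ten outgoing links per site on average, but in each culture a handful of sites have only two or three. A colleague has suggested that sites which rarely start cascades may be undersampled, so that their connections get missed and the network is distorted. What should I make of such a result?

You can reasonably read those sites as having few effective outgoing connections, in a network where about ten is typical. Unequal initiation rates are unlikely to explain the result.

Your colleague's concern would matter if a site's links were estimated only from the avalanches it started, and if it started very few. Here, 40,000 avalanches across 60 sites gives an average of about 670 starts per site. Even with a tenfold spread, the least frequent initiator should start roughly 70 or more, and probably over a hundred.

More importantly, your method counts successive activations throughout each cascade. A site supplies evidence about its targets whenever it is active, including when another site recruits it. Since many of your avalanches span several bins, a rare initiator will ordinarily be observed many hundreds of times or more. Near criticality, each activation produces about one further activation, so a typical link among ten transmits roughly a tenth of the time. Such a link would yield dozens of successive activations or more, enough to stand out from the shuffled data. Down-weighting crowded bins reduces this evidence somewhat, but near-critical activity also provides many bins with only one or two active sources.

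Report the map as showing about ten outgoing functional links per site, with a small minority of sites that propagate activity to only two or three targets, a pattern reproduced in all five cultures.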